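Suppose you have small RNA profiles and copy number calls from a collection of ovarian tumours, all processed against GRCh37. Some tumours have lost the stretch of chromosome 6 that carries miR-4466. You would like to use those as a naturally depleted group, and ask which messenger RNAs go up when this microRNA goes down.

Your grouping assumes that chromosome 6 makes the RNA. But GRCh37 leaves out most ribosomal DNA, and miR-4466 also matches the 5′ external transcribed spacer of the ribosomal repeat. A tumour can lose the annotated gene and keep hundreds of repeats, so your depleted group might not be depleted at all.

Begin by searching a telomere-to-telomere assembly with the mature sequence. Don't use the hairpin, whose flanks may belong to the wrong place. Then realign the raw reads with multimappers kept and ribosomal filters off, and look for longer reads whose flanks tell the candidates apart.

I say candidates because a transcribed match need not yield mature RNA. The deciding experiment is to delete the annotated hairpin in an ovarian line, verify the deletion by sequencing, and divide the mature RNA level in the clones by that in parental cells. A ratio near zero supports your grouping, while a ratio near one undermines it.

Laboratories disagree about ribosomal origins, and the answer for miR-4466 remains open. Make that measurement before you hunt for targets.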